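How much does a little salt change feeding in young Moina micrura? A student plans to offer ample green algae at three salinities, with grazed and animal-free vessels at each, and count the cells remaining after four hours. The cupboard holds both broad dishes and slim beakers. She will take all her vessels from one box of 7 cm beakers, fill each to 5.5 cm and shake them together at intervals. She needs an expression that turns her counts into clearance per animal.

Let N animals each clear a volume F per hour from a total volume V. They remove algae at the proportional rate NF/V, while the algae grow at rate k. Starting from density C₀, a grazed beaker after t hours holds

G = C₀ exp[(k − NF/V)t].

An animal-free beaker at the same salinity holds

B = C₀ exp(kt).

Dividing cancels both the starting density and algal growth, and taking logarithms gives

F = V ln(B/G)/(Nt).

Only volume appears in this expression, but F itself depends on vessel shape. At equal volume, Moina swim and clear algae more slowly in deeper, narrower water, and dividing by the control does not cancel that. It would matter if one salinity were tested in dishes and another in beakers.

Here every animal is in the same model of beaker, at the same depth, with the same shaking. Geometry therefore cannot by itself produce a difference between salinities. The student should use the expression uncorrected, report the rates as belonging to this setup, and compare the three treatments directly.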